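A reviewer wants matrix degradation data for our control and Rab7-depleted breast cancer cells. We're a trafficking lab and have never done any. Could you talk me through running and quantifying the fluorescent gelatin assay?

You plate cells on a thin fluorescent gelatin layer and measure the dark holes they leave. I'd buy Oregon Green 488 gelatin and pilot the timing with your control cells. MDA-MB-231 is a good positive control, whereas MCF-7 barely degrades.

Treat clean coverslips with 50 µg/ml poly-L-lysine for 20 minutes, wash with PBS, then add fresh 0.5% glutaraldehyde for 15 minutes. Wash well and invert for 10 minutes onto 80 µl of warm 0.2% gelatin, mixed one part labelled to eight parts unlabelled. Wash, quench with fresh 5 mg/ml sodium borohydride for 5 to 15 minutes, and wash thoroughly, keeping them submerged as they bubble. Sterilise in 70% ethanol, rinse and equilibrate in complete medium, protecting from light throughout. A commercial kit is a reasonable alternative for a single figure.

Seed about 30,000 cells per well of a 24-well plate, 48 to 72 hours after transfection if using siRNA, keeping cultures sparse and equally dense. Try 4, 8 and 16 hours, and choose a time with distinct holes still beneath cells. Include a cell-free coverslip and 25 µM GM6001, which should nearly abolish degradation. Fix in 4% paraformaldehyde, permeabilise, and stain with phalloidin, DAPI and anti-cortactin. Actin and cortactin puncta over holes identify active invadopodia.

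Image at 40x to 63x with fixed settings, choosing fields without viewing the gelatin. Aim for 100 cells per condition across duplicate coverslips, in each of three independent experiments. In Fiji, threshold dark areas consistently and report degraded area per cell within an actin mask, and percentage of cells degrading. Normalise to cell area too if spreading changes, and run statistics on experiment means.

Rab7 loss might also alter protease release on vesicles, which can change degradation away from cells more than beneath them. If spots outside the mask exceed those on your cell-free coverslip, report them separately per unit of cell-free area. They could also be footprints, so before attributing a difference to secretion, track live cells on the same gelatin and blot conditioned medium for MT1-MMP.

Confirm knockdown in parallel, and use a second siRNA or rescue. Rab7 affects both MT1-MMP delivery and turnover, so surface MT1-MMP is a useful follow-up whichever way the result goes.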